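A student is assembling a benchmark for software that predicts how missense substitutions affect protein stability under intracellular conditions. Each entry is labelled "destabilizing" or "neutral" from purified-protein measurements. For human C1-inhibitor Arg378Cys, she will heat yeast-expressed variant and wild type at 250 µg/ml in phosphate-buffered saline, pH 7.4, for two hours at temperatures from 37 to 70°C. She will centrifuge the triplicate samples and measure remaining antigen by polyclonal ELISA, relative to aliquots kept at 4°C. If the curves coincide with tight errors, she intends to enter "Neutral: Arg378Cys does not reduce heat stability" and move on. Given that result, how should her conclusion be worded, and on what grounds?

The comparison is sound as far as it goes. Yeast glycosylation differs from human, but both proteins share the host, and normalizing each to its own 4°C aliquot largely cancels any difference in antibody recognition. Provided both curves actually fall within the temperature range, tight agreement is a real result.

What falls, however, is soluble antigen. A serpin can become latent or form small polymers that survive centrifugation and still bind polyclonal antibodies. Disulfide dimers made through the new cysteine could pass equally unnoticed. These possibilities restrict the wording to what was measured, although they do not invalidate the comparison.

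The more serious gap lies between the buffer and the benchmark. She has 0.25 mg/ml protein in saline, whereas C1-inhibitor folds in the endoplasmic reticulum among macromolecules several hundred times more concentrated. Crowding favours compact states and association, and one might argue that it would affect both proteins equally. That is unsafe for a serpin, whose native fold is metastable and can be lost through polymerization of partly opened molecules. A substitution that promotes association could be silent in dilute buffer yet damaging in a crowded compartment. More precise triplicates cannot address this, and a false neutral label would penalize software for being right. An inert crowding agent would test the point while keeping to purified protein.

She should write: "Arg378Cys was indistinguishable from wild type in soluble antigen remaining after two hours at 37–70°C in dilute PBS; intracellular stability is undetermined." She should withhold the neutral label until she has repeated the comparison under crowding, using about 200 mg/ml Ficoll 70. Hidden destabilization is an unproven risk, but I am confident that these data alone cannot justify the entry.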